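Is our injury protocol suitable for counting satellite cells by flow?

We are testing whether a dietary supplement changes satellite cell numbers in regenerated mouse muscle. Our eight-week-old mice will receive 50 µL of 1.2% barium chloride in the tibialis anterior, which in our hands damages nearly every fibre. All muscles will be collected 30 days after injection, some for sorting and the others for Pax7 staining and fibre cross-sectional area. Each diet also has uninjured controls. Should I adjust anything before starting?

Keep the 50 µL injection and deliver it identically in both diet groups, under anaesthesia with analgesia.

Volume becomes a concern when people sort satellite cells or time their first division within about two days of injury. In that window, 50 µL leaves far fewer cells than 10 µL and makes them divide later, so the smaller dose is preferable, although it too removes about half.

You are collecting on day 30. Proliferation is similar between those volumes by about day four, and satellite cell behaviour is similar at a month. Meanwhile, thorough damage helps you, because a small injection can leave untouched fibres that would muddy your measurements of regenerated muscle.

So proceed as usual. Inject along the long axis while slowly withdrawing the needle. At harvest, check several levels for centrally nucleated fibres to confirm coverage, and measure fibre area blind to diet. Report sorted cells per muscle and Pax7 counts against each diet's uninjured controls. You would only need to revisit the dose for a follow-up on early activation.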